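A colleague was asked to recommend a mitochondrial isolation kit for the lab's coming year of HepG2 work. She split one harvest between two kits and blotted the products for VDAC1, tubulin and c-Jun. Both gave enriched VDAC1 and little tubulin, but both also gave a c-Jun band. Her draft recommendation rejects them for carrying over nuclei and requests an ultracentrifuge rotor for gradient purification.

Treating c-Jun as proof of stray nuclei is common, but HepG2 mitochondria contain their own c-Jun and Jun-D. Even a flawless kit could fail her test, as could the gradient.

Before requesting equipment, she should rerun both products for the chromatin protein histone H3, alongside an equal load of nuclear fraction. If that control is strong and a product shows essentially no H3 after a long exposure, its kit passes the nuclear check despite the c-Jun. Until then, neither kit has been shown to carry over nuclei.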